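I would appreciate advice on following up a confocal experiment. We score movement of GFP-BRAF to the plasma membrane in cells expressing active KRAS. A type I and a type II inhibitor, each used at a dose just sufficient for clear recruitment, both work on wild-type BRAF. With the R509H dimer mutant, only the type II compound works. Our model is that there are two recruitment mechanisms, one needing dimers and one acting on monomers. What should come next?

A single mechanism could produce both sets of images. R509H weakens type I binding severalfold while sparing type II binding, so at your doses the first drug may occupy too little mutant to move it. The second may bind normally and still force the mutant into dimers.

The priority is a binding measurement for each drug on each purified kinase domain. Compete the drug against an ATP-site tracer, with protein dilute enough to avoid depletion, and convert using Ki = IC50 / (1 + [tracer]/Kd). Measure that tracer Kd separately for R509H.

Then replace the single imaging doses with titrations, going higher wherever the mutant Ki is higher. Run kinase-domain BRET alongside to see whether dimers form, and compare both midpoints and unnormalized signal sizes.

Weaker type I binding makes the missing recruitment ambiguous until cellular occupancy is matched. Persistent type II dimers make the surviving recruitment inconclusive. Propose two mechanisms only if the contrast holds with both drugs bound and mutant dimers absent.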